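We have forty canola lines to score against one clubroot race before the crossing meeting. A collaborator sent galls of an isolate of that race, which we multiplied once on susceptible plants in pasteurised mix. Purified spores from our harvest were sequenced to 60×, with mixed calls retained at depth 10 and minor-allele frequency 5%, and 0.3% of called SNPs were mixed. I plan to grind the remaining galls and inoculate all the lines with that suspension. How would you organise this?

Go ahead with the ground galls. Bulk inoculum causes trouble when it contains several genotypes, because a line's score then blends its responses to different races. In that situation I would raise new isolates from individual washed host cells and verify them. Your harvest has only 0.3% mixed SNPs, measured at adequate depth with filters that would reveal a mixture. That is within the working limit of about 1%, and it describes the batch you will use. Re-isolating would cost at least five weeks without a clear benefit.

1. Homogenise the galls from that harvest in water and filter the slurry through cheesecloth. Use clean equipment so that other clubroot stocks cannot get in.
2. Count the resting spores with a haemocytometer and dilute to your usual screening concentration. Prepare enough for the whole run, and keep it mixed while dispensing.
3. Raise seedlings of the same age in clean potting mix. Include a susceptible cultivar, a known resistant line if you have one, and uninoculated plants in separate trays.
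4. Arrange the lines in randomised, replicated blocks, and give every test seedling the same dose. Keep temperature and moisture even across the chamber.
5. After five to six weeks, wash the roots and score each plant from 0 for no galls to 3 for severe galling, preferably without knowing its line.
6. Calculate the disease index as 100 × (n1 + 2 × n2 + 3 × n3) / (3 × N). Here n1, n2 and n3 count the plants with each score, and N is all plants scored.
7. Confirm that the susceptible control is heavily galled and the uninoculated plants are clean. Then rank the lines and repeat the promising ones.

Report the results as resistance to this particular isolate. That answers your crossing question, although a claim about a whole field would need more isolates.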